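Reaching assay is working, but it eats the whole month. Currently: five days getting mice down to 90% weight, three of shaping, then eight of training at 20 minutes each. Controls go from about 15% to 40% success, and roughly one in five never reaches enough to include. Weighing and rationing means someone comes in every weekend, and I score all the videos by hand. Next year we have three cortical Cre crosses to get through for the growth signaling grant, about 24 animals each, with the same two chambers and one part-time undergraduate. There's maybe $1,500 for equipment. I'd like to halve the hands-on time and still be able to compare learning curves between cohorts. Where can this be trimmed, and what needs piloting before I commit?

I would cut scoring and supervision first and keep the eight training days, since the learning curve is your readout. Halving hands-on time is plausible, though the calendar will shrink much less. At 20 minutes each, 72 mice need 192 chamber hours for training alone, so run both chambers simultaneously, in waves of 12 with littermate controls in each.

End sessions at 30 trials or 20 minutes, whichever comes first. Check this for free by truncating your existing scores at 30 trials and seeing whether the rise from 15% to 40% survives without much extra noise. Try a 15-minute cutoff too, remembering that slower mutants may lose more trials.

Spend roughly $600 on two fixed cameras and lighting, $400 on pellet sensors and microcontrollers, and keep the rest for storage and spares. Have the sensors or a keypress mark each trial, so you score short clips with one key each. DeepLabCut or SLEAP is worth adding only if scoring remains the bottleneck, and homemade dispensers can cost more time than they save.

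Overlap shaping with the last three days of weight reduction, and offer reward pellets in the home cage from the start. Set an entry criterion, such as 20 reaches within one session, with two extra shaping days allowed. That drops non-reachers before training, but report them by genotype because failure to reach may be a phenotype.

Restricted mice still need daily checks, so pre-weigh rations and ask about paying animal care staff for weekends. Free feeding from Friday to Sunday is the fallback, but it can depress Monday's motivation and may need a protocol amendment.

If any cross uses Rbp4-Cre, check liver-to-body weight first, since it also recombines in liver. With activated MEK1, livers enlarge and even mild restriction can kill, though the link is unproven and other alleles may differ. For MEK1 or enlarged livers, replace rationing with a week of home-cage sucrose pellets, then a 2 to 4 hour fast before each 5-minute session. Pilot all eight days in mutants too, starting at 2 hours, checking condition daily and stopping for illness. If adopted, use it for every cohort to keep curves comparable.

Pilot the whole package on 10 to 12 controls, logging staff minutes, exclusions and learning. That will reveal large problems, though it won't prove equivalence. Require about 95% agreement between the undergraduate's clip scores and your full-video scores, then freeze the protocol, including the starting weekday, and compare crosses through their differences from their own controls.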